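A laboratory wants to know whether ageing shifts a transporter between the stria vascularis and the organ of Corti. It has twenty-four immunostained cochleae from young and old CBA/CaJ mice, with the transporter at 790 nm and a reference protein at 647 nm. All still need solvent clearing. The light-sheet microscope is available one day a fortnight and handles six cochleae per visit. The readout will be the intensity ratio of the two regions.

Start from what reaches the camera. After ordinary background subtraction, the organ of Corti gives its label, C. The stria gives its label, S, plus any fluorescence peculiar to that tissue, B. Thus:

Measured ratio = (S + B)/C.

In dibenzyl ether (DBE), B is not apparent during the first week. After one to two weeks it emerges at 647 nm and nearly always at 790 nm, then keeps growing. The relative error is B/S, so once B overtakes S, the ratio has more than doubled with no change in the dye.

Clearing everything together would leave the final set in DBE for six weeks. Randomising merely distributes B between age groups, and adjacent tissue cannot estimate it. Fading pigment even makes the affected samples look better. It follows that B must be prevented, by shortening the exposure or changing the solvent.

1. Trim spare bone and vessels. Embed in 1% low-melt agarose, with the modiolus perpendicular to the optical path. Avoid rocking throughout, since it can rupture the organ of Corti.
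2. About three days before each visit, take three young and three old cochleae through 20, 40, 60, 80 and 100% ethanol, an hour each, inverting occasionally. Leave them in fresh 100% overnight.
3. Give them three hours in 2:1 dichloromethane to ethanol, two 15-minute changes of pure dichloromethane, and about a day in DBE. Image within a week.
4. Leave the remainder uncleared in PBS with azide, dark at 4 °C. This hold is untested, and staggered staining is another option.
5. Alternatively, move dehydrated samples directly into ethyl cinnamate at least overnight, and store them dark at room temperature. Confirm that the transporter shows through the remaining pigment. Stability lasts several weeks, but six would need checking.
6. Estimate B from no-primary controls on the same schedule, plotting each region and channel against storage time. A strial rise marks your limit.

That last step matters because the timings rest on qualitative evidence from one pigmented strain.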